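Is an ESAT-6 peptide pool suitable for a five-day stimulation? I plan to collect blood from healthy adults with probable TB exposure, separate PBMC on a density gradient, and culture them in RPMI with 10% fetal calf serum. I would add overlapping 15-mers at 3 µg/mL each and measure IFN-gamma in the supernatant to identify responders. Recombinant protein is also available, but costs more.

Yes, the pool suits this experiment. The situation to watch for is a seven-day culture of whole blood diluted 1:10. There, ESAT-6 and CFP-10 pools give little or no IFN-gamma in most exposed adults, and recombinant protein at 5 µg/mL gives far more. That result is not uniform across labs, so anyone using that assay should check both formats with known responders and unexposed donors.

You are separating the PBMC first. With isolated cells, ESAT-6 peptides and protein give similar IFN-gamma both overnight and in cultures lasting up to a week. Your five days fall within that range, and whatever causes the whole blood gap, it gives you no reason to pay for protein.

Run your normal unstimulated and mitogen wells, and subtract each donor's background. Include a known responder to confirm that the pool works in your hands, and use unexposed donors to set the cutoff. Then go ahead with the 15-mers at 3 µg/mL each and harvest on day 5.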